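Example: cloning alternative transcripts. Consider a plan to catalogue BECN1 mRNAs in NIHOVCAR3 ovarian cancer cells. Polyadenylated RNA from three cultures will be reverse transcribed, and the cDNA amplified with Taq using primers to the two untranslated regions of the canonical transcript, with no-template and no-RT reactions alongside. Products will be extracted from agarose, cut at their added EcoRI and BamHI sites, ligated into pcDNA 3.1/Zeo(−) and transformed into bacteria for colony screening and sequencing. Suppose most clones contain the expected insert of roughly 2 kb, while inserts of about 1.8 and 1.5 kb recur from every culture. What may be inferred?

Let's draw the transcript with a primer in each untranslated region. Any mRNA that keeps both sites can amplify, so skipping internal exons or using alternative splice sites would give shorter products. Losses of roughly 200 and 500 bases are reasonable sizes for that. Clean no-RT and no-template reactions would exclude genomic DNA and reagent contamination.

Could the primers be amplifying unrelated cDNAs? Mispriming can recur from every culture, so recurrence alone would not exclude it. But we are sequencing the clones, and an unrelated insert would fail to align to BECN1 at once. To fool us, it would have to match BECN1 along its length, which a nonspecific product will not do. This risk costs us a few colonies at most.

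Could we have shortened a real BECN1 molecule ourselves? Template switching or bacterial rearrangement can delete sequence, and an internal restriction site could truncate an insert. Yet most clones are full length, and these artefacts leave recognisable marks: junctions at short repeats, or an insert ending at a restriction site. They are very unlikely to reproduce precise joins at splice sites in three independent cultures. Taq errors mostly give scattered substitutions, which cannot explain hundreds of missing bases.

So our likeliest reading is that NIHOVCAR3 cells express the canonical BECN1 mRNA and at least two shorter splice variants, which the planned sequencing will confirm and define by showing BECN1 exons joined at proper splice sites. We can then read off the missing segments and predicted reading frames. Clone counts give only a rough guide to abundance, the catalogue covers only transcripts carrying both primer sites, and whether the variants make protein remains a separate question.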